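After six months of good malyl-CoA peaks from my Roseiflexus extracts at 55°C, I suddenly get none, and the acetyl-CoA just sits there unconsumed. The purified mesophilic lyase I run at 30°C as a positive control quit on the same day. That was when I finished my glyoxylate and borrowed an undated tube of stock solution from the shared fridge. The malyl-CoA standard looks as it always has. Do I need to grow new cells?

No, hold off on new cells, because the borrowed glyoxylate is almost certainly the problem. Two independent enzyme preparations failed on the day it changed, the untouched acetyl-CoA suggests it has no reaction partner, and the normal standard clears your chromatography. An old solution could have degraded or grown something, or it may be much more dilute than you assumed, or not glyoxylate at all.

Get some solid and make a fresh 100 mM stock. That's 11.4 mg/mL for sodium glyoxylate monohydrate, or 9.2 mg/mL for glyoxylic acid monohydrate. If you use the acid, bring it to about pH 6 to 7 slowly on ice, because strong alkali converts glyoxylate to glycolate and oxalate. Freeze it in dated, single-use aliquots.

Before spending any extract, run the purified lyase at 30°C in your usual mix with fresh glyoxylate, borrowed glyoxylate and both together. If the fresh and mixed tubes work, the borrowed stock simply lacks usable glyoxylate. If only the fresh one works, the borrowed stock is inhibitory, most likely because it's unneutralized acid. You can check that right now by spotting the stock and a complete reaction mix on pH paper. If you're waiting on an order and have phenylhydrazine, dilute the stock to a nominal 50 µM in neutral buffer with about 3 mM reagent. It should reach an absorbance of roughly 0.8 at 324 nm in a 1 cm cuvette. Little or no signal condemns it, although other carbonyl compounds can give a positive result.

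Should fresh glyoxylate fail too, remake the other shared components, starting with the magnesium or manganese solution and the buffer, since the lyase needs a divalent metal. Then try a new acetyl-CoA aliquot. Once the control is back, retest your existing extract at 55°C. I'd expect it to work as before, and would only grow more cells if a freshly thawed aliquot fails beside a working control.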